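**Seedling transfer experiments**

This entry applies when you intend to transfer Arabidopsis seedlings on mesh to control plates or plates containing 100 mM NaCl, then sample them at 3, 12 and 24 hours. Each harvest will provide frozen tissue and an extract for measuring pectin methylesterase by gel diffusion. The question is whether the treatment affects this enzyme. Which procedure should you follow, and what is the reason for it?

1. **Save tissue for wall analysis at every harvest.** Extracts show no detectable activity change over this period, but soluble pectin gives stronger de-esterification signals. Extracts alone would miss that response.

2. **Run one untreated extract on two gels, supplemented with either water or 100 mM NaCl.** Added salt strongly raises measured activity, and sharing an extract rules out differences in enzyme amount. Use 0.1% highly esterified pectin, 1% agarose, 12.5 mM citric acid and 50 mM Na₂HPO₄ (pH 7.0). This base already contains 100 mM sodium, so never label it sodium-free.

3. **Load 5 µg protein in matching buffer volumes, with boiled controls on both gels.** This equalises carried-over salt and reveals nonenzymatic staining. Incubate at 37°C overnight, stain and compare areas.

4. **Extract the saved walls.** To collect water-soluble pectin, boil 2–3 mg alcohol-insoluble residue for 1 h in 250 µL water, do so again, and combine the supernatants.

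5. **Blot 5 µg sugar per dot.** Include material de-esterified in Na₂CO₃ at pH 11 as a reference.

6. **Detect with 2F4, plus LM18 or JIM5.** Because 2F4 needs calcium, use 0.5 mM CaCl₂ in 20 mM Tris-HCl (pH 8.2) with 150 mM NaCl. Its signal rises within an hour of treatment and is clearer at 24 h. LM19 and LM20 are poor reporters of this response.

The effects behind these steps are known, but their cause is uncertain. Salt may stimulate enzyme already in the wall, with extraction removing the stimulus. Both 5 mM CaCl₂ and 50 µM epigallocatechin gallate lower activity in gels and weaken the salt-induced 2F4 signal in seedlings. That favours a role for the enzyme, although neither is specific. Salt might instead ease pectin extraction and enzyme diffusion. Under either explanation the extract comparison is incomplete, so perform both additions and report each measurement separately.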